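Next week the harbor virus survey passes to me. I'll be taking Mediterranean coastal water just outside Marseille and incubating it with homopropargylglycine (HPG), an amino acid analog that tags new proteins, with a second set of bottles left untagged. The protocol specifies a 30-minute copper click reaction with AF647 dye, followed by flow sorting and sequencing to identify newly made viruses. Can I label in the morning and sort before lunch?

The one thing that would push sorting into the evening is a long click reaction, so I should recall when that is worthwhile. In Pacific coastal seawater, viruses labeled for 30 minutes can be too faint to tell from noise. There, six hours brightens them and lowers the background, which justifies the wait.

My bottles will come from the Mediterranean coast. In that water, 30 minutes is sufficient both to detect active cells and to sort viruses, and six hours brings no clear gain in sequencing. The protocol already suits my samples.

I will therefore react the tagged and untagged concentrates side by side for half an hour, using fresh reagents. After washing them and staining nucleic acids with SYBR Gold, I will plot AF647 against side scatter and place the threshold using the untagged sample. The routine microscope look at both stains follows, and the collected particles go on to lysis, DNA amplification and sequencing.

I am keeping the 30-minute reaction and booking the sorter for eleven.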